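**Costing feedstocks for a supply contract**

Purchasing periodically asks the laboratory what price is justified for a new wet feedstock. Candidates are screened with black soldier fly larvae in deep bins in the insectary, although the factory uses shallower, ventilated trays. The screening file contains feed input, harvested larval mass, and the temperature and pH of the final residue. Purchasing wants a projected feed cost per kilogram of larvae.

The usual calculation divides feed cost by screening yield, but that yield includes the effects of self-heating, which may change in factory trays. Neighbouring bins can differ by 20 °C or more and still finish alike.

1. **Log each bin's core temperature from setup, at least daily.** This matters most, because final residue cannot reveal an early spike. Mark files without these records "temperature history unknown".
2. **Record pH, edge temperature and larval location daily.** Feeds also diverge in acidity, and larvae may escape a hot centre.
3. **Weigh daily samples and count survivors.** Growth that stalls around a peak suggests that heat may be making a good feed look expensive.
4. **Where curves differ, label yield as a joint result of feed and conditions.** Statistical correction is unreliable if just one candidate heats.
5. **Retest with and without cooling before rejecting a feed as poor.** Keep ration, moisture and density equal, and check that cooled curves coincide. A narrowing yield gap points to heat.
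6. **Base the final cost on yield in factory trays.** Depth and aeration alter heating, and whatever heating occurs in production belongs in the price.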